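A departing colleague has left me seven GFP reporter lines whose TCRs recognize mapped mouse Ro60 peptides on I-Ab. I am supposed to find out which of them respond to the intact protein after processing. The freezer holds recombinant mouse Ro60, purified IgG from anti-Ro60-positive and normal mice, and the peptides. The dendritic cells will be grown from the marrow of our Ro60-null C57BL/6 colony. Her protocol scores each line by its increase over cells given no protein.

Scoring the increase over unloaded cells is standard, and its weakness is that presenters which make the protein may already display its epitopes. An autoreactive line then starts high, barely rises and gets thrown out. With wild-type dendritic cells and Ro60, I would guard against that by blocking class II on unloaded cells and trying monocytes as quieter presenters.

This marrow comes from Ro60-null mice, though. The cells have no Ro60 of their own to present, so that weakness does not apply. I can follow her protocol without the extra arms.

1. I will preincubate Ro60 with the antibody-positive IgG for an hour, starting at final concentrations of 2 µg/mL protein and 20 µg/mL IgG. I will titrate at that ratio to find what suits these cells.
2. I will load the dendritic cells while maturing them overnight with LPS, and mature the unloaded cells identically.
3. I will plate 50,000 reporters with 50,000 dendritic cells in replicate and read GFP the following day.
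4. My other wells will cover reporter alone, free Ro60, antibody-positive IgG alone, Ro60 with normal IgG, mapped peptide and an irrelevant TCR.
5. I will check restriction on complex-loaded cells with anti-I-Ab or its isotype at 10 µg/mL.
6. I will calculate loaded minus unloaded percent GFP-positive cells, with a cutoff based on replicate spread and the irrelevant TCR.

Any line with a blockable increase above the cutoff recognizes processed Ro60. A line with a low baseline that responds only to peptide probably sees a poorly processed epitope, provided the same complexes activate another line. If none responds to complexes, I will check the loading before drawing conclusions. GFP in the reporter-only wells would point to tonic signaling. The unloaded cells are a valid zero here, and I will rank the lines against them.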